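What else ends up in the fraction that you measure?

Non-infectious virus-like particles are often quantified by the amount of their building block, Gag, that can be centrifuged out of medium. An assembly-defective mutant can yield abundant sediment with no recognisable particles, probably because membrane pieces carry clumped protein down.

Protein injected into cells by bacteria is quantified by what escapes an external protease. Engulfed bacteria shelter protein as well, so apparently heavier injection is possibly just heavier engulfment. Both assays book everything recovered to a single source.

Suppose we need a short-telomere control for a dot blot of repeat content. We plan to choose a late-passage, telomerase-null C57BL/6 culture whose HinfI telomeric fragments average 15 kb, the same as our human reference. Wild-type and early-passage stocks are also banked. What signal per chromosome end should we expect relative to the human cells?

Matching by fragment size books all the recovered DNA as telomere. The fragment is the sediment or the protected fraction, and its subtelomeric portion is the debris or the engulfed protein. That portion is roughly 10 kb in these mice and only a few in humans. Expect substantially less terminal repeat signal from the mouse, perhaps half, which could be mistaken for a faulty dot blot.

Since the excess is joined to the repeats, remove it by calculation before labelling the control:

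1. Digest wild-type, early and late DNA, then quantify it fluorometrically.
2. Load equal amounts on one pulsed-field gel, run it, denature and probe.
3. Regress mean fragment length on total telomeric signal.
4. Subtract the zero-signal intercept from the control's mean, and record the remainder, with its uncertainty, as the repeat length.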